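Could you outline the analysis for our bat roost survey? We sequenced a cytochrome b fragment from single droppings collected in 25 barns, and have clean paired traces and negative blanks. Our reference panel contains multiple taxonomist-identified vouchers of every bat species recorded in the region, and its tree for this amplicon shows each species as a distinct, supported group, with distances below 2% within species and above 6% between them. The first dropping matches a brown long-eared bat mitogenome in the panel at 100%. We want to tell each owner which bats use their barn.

A standard similarity search against your panel will do the job, and that first dropping can be recorded as brown long-eared bat.

A perfect mitogenome match deserves suspicion when nobody has established that the matching stretch groups with independently identified animals of that species. The label might be wrong, and if the real species is missing from the database, the results give no hint of it. In your case, the panel's tree already shows where each reference falls for this amplicon, and every regional species is present. The mitogenome is one of those checked references, so you can proceed directly.

1. Trim the primers and unreliable ends, then combine forward and reverse reads into one consensus per dropping. Settle any disagreement by looking at the traces.
2. Search each consensus against the panel with BLAST, requiring the alignment to cover essentially the whole fragment.
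3. Note the best hit and the closest hit from a different species. Express each distance as the number of mismatched positions divided by the number compared.
4. Accept the best hit's name when its distance lies inside your within-species range of 2% and the other species is clearly farther away.
5. Repeat any sample that gives a short or ambiguous consensus. If a good sequence falls outside that range, leave it unassigned for follow-up.
6. Tabulate the species by barn, with the number of droppings supporting each, and archive the traces alongside the panel version.

When writing to the owners, describe these as the species detected. A few droppings can miss an occasional visitor, and they do not tell you how many bats live in the building. The identifications themselves need no new vouchers or extra sequencing.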